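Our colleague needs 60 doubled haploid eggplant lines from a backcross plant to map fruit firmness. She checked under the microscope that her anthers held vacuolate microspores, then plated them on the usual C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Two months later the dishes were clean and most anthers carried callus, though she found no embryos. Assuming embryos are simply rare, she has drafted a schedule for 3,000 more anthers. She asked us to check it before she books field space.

The schedule should wait until she has tested another induction medium. The medium can decide whether correctly staged anthers form callus or embryos, so repeating her recipe will probably produce more callus. Some genotypes that behave this way give direct embryos within a month on an auxin-free medium with less salt and sugar.

She should proceed as follows.

1. Confirm the anther length richest in vacuolate microspores, often near 5.5–6 mm. Chill buds from young plants at 4 °C for 24 hours, then surface-sterilise them.
2. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Plate three replicates of 15 anthers, concave side down, with a matching set on C medium.
3. Incubate for eight days at 35 °C in darkness, then at 25 °C with 16 hours of diffuse light daily.
4. After induction, subculture every 15 days on 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
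5. Inspect from the first week, scoring embryos and callus separately. Section early globular structures to verify them, and exclude the somatic callus at the cut filament.
6. Move cotyledonary embryos to the step 2 recipe without zeatin riboside.
7. Check regenerants by flow cytometry, expecting most to be haploid and need doubling. Genotype markers heterozygous in the donor, since a diploid could be somatic or spontaneously doubled. Doubled haploids should retain under about 5% heterozygosity.

She can then divide her embryo target by the pilot's normal embryos per plated anther, excluding albino and abnormal structures. Somewhat over half may be lost before becoming established plants, so 60 plants need roughly 150 embryos. If her yield were 0.5, that would mean 300 anthers, plus an allowance for failed doubling.

The evidence for this medium comes from one family in one laboratory and season, so her own pilot should decide the booking.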